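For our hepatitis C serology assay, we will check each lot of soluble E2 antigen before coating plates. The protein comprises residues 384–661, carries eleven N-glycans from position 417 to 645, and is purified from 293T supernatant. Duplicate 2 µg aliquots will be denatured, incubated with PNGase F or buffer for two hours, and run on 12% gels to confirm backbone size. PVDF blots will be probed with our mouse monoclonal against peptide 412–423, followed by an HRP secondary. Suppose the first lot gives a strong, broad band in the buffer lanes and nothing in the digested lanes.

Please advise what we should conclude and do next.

The empty lanes more likely reflect a lost epitope than lost antigen. A backbone of 278 residues should weigh about 31 kDa before any tag, so it would neither run off a 12% gel nor readily pass through PVDF. At 2 µg per lane, even a few percent of the load should give a signal, making modest handling losses an inadequate explanation. Failed or partial digestion would leave the original band or a ladder.

PNGase F, however, converts each glycosylated asparagine to aspartate. Your twelve-residue peptide includes the sites at 417 and 423, so digestion can put two new negative charges into the short sequence the antibody recognises. An antibody raised against the ordinary peptide saw asparagine at both positions and may fail to bind the product. This is probable rather than certain, since its contact residues are not given. A contaminating protease, or precipitation of the stripped protein, remains possible, but either would have to remove nearly everything, and the strong buffer lanes argue against a protease in the lot itself.

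The lot therefore contains immunoreactive material consistent with glycosylated E2, but its backbone size is unconfirmed. Repeating the same blot would probably give the same blank with every lot, good or bad.

Keep the lot and repeat the digest, reading it on a Coomassie-stained gel, where 2 µg should be easily visible. Include an enzyme-only lane, because PNGase F runs near 35 kDa and could be mistaken for the product. If the broad band collapses to roughly 31 kDa plus any tag, beyond what the enzyme contributes, pass the size check and use this readout for future lots.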